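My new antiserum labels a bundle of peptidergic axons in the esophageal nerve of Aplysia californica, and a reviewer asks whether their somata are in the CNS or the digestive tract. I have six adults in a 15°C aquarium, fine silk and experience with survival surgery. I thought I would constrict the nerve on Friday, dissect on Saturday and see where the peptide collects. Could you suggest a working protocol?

Move the dissection to Monday, a full 72 hours after surgery, and look for where the staining has been lost. Peptide may never visibly collect, despite the speed of axonal transport. Axons isolated from their somata do dim, probably because they degenerate, but expect no difference on Saturday and an ambiguous picture on Sunday.

Under anesthesia, tie one nerve with 6-0 silk halfway from the ganglion to its first branches, hard enough to effectively sever it. Suture the incision and seal it with cyanoacrylate. On Monday, remove the ganglion with both nerves and fix overnight in 4% paraformaldehyde, 0.2% picric acid and 25% sucrose in 0.1 M phosphate buffer.

After immunostaining, use the unoperated nerve as your standard for normal brightness. Weak staining between ganglion and tie places most somata in the periphery, whereas weak staining beyond the tie places them centrally. Confirm this with biocytin backfills and double labeling.

The interval rests on little evidence and may not be the best for your peptide, so keep two animals for a later date.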